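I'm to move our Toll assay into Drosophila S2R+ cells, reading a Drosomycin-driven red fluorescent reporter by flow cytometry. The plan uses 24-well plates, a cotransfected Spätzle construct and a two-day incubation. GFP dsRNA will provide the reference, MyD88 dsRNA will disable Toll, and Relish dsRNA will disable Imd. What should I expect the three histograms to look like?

I notice that we're equating loss of a protein with loss of exactly one pathway. Machinery gets shared, and then the intended function is credited with the entire defect. HIV integrase has this problem: mutations meant to stop RNA binding also stop binding to the host protein INI1, so their effects can't be pinned on RNA.

If Relish likewise has two jobs, its histogram will slide towards the dim MyD88 one, away from the bright reference. I might then imagine an Imd contribution and discard clean cultures.

In ordinary S2 luciferase assays, Spätzle induction of Drosomycin can need Relish and Dorsal while upstream Imd components are dispensable. Not every lab finds this, and with different cells and detection I can only suspect it.

I'll therefore leave the Relish prediction open and measure it, adding Dorsal knockdown and uninduced wells. Kenny dsRNA will be my specificity control. It should leave the Spätzle histogram bright, yet suppress an Attacin A reporter after four hours with heat-killed E. coli.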